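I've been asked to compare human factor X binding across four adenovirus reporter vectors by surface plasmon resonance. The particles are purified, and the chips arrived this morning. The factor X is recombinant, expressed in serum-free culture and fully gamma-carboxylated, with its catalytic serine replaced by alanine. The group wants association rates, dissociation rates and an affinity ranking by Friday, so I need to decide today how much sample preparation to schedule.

Do I need an inhibitor step? With plasma-derived factor X I would, because traces of active Xa can disturb the curves for certain adenovirus types, making even a common stock an unfair basis for ranking. That material gets 125 µM GGACK for 30 minutes on ice, followed by dialysis.

This protein, however, has no catalytic serine. Even if some has been clipped into the Xa form, it cannot work as a protease, and the culture had no serum to contribute normal enzyme. GGACK would have nothing to inactivate, so I'll schedule ordinary preparation.

I'll match the samples to calcium-containing running buffer and use a pilot to choose at least four concentrations around each KD, repeating one. Lightly loaded surfaces and a flow of 50 µL/min should limit mass transport, and EDTA will regenerate them. After reference and blank subtraction, I'll fit a global 1:1 model and report koff/kon wherever it describes the curves. The results table will state which variant I used.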